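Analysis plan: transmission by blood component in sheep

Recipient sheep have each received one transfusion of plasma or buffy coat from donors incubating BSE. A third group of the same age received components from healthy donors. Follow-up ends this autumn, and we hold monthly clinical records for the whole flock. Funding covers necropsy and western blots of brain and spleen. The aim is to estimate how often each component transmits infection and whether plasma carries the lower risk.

The endpoint will include spinal cord immunohistochemistry for every sheep, including healthy survivors and controls. In mice exposed intravenously to prion-infected blood, abnormal prion protein (PrP) can be confined to the cord and invisible on blots, and sick animals can carry transmissible disease with no detectable abnormal PrP. These forms are relatively commoner after plasma, so blots alone could make plasma look falsely safe. Whether sheep behave similarly is uncertain, and this sampling will check.

1. Record gait and limb weakness before necropsy.
2. Fix cervical, thoracic and lumbar cord with dorsal roots. Divide brain and spleen between fixative and freezer.
3. Blot frozen tissue after proteinase K digestion, and immunostain all fixed tissue whatever the blots show.
4. Score vacuolation blind, using thresholds from the controls.
5. Count abnormal PrP anywhere as infection, and unexplained signs or lesions alone as suspected disease. Otherwise negative sheep without cord sections are indeterminate.

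We will compare components, with confidence intervals, using blot-positive, all infected, and infected plus suspected animals. A gap that narrows across these counts would suggest that blots understate the risk from plasma.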